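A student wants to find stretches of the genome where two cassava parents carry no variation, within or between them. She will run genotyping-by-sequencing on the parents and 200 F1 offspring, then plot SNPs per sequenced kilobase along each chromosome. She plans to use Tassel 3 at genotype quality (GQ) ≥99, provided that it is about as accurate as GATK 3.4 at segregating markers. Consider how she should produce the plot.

Every reported SNP adds to her density estimate, whether or not it segregates, but her accuracy check covers only those that do.

**1. Why could the plot mislead her even if Tassel passes her check?**

The callers are similarly accurate at segregating markers. Even so, in a cassava F1, Tassel 3 at GQ ≥99 can yield about 30 times as many spurious SNPs as GATK at GQ ≥20. These have too few heterozygotes for Mendelian segregation, which strongly implies that the sites are monomorphic. Counting them inflates SNP density and can fill in the empty stretches she wants to find.

**2. How should she compare the callers?**

She should run both on the same reads and remove unrelated samples, repeats and fixed non-reference sites. After GQ filtering, she keeps sites called in at least about 80% of individuals. For each site she finds Ho, which is heterozygotes divided by called individuals, and the minor allele frequency (MAF).

| Site | Inferred cross | What counts as an error |
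|---|---|---|
| Ho <0.2 | AA×AA | Any call carrying the minor allele |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | A minor-allele homozygote |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | A homozygous parent |
| Ho >0.8 | AA×aa | A homozygous offspring |

Because the programs scale GQ differently, she repeats this over several cutoffs and compares each class where the middle two contain equal numbers of calls. The method misses errors consistent with inheritance, and its agreement with independent genotypes has yet to be measured.

**3. What should go into the plot?**

At those matched cutoffs, with no MAF filter, she counts SNPs with Ho <0.2 on one chromosome. If both counts are small beside the segregating SNPs, she picks a caller using the other classes. If Tassel's is several times larger, she removes those sites or changes callers and recounts. If both are large, she removes that class throughout the genome. She then plots density from the sites that remain.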